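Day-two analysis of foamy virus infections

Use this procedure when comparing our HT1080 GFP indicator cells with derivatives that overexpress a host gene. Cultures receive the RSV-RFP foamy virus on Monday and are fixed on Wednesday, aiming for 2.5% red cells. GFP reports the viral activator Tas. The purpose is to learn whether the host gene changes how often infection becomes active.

1. Assume that only a tenth of red cells will be green, because RSV-driven RFP also marks silent or defective genomes.
2. Pilot each line at low multiplicity, since that estimate is thinly supported. Measure the red fraction f and its green share p.
3. Acquire 250/(f × p) cells for about 6% relative error. Budget 100,000 initially, or a million if p is 0.01.
4. Record RFP titer and p, because promoter inhibition mainly lowers p.
5. Do not substitute Tas-linked RFP, which hides inactive infections and keeps overlap high despite inhibition.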